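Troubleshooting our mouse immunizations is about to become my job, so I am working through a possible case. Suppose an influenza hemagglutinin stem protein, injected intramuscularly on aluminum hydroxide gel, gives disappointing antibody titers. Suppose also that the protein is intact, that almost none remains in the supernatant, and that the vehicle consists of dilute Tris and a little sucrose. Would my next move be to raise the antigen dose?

An adsorption figure comes from spinning down the gel and measuring the protein left behind, whereas a titer comes from an animal responding to the whole injection. The two can disagree. Stem protein on alum is over 90% bound in Tris–sucrose with or without 140 mM NaCl, yet mice make more antibody and are better protected when the salt is present.

That makes the missing NaCl my first suspect. Extra protein is a poor remedy, since without salt even about tenfold more than a normally protective dose can be inadequate.

I would prepare the current formulation alongside one containing 140 mM NaCl in the final volume, gel included. With Tris, pH and aluminum matched, I would give a limiting antigen dose to about eight mice per arm and measure both binding and IgG. Equally weak titers in the two arms would persuade me that our trouble lies elsewhere and that the old vehicle can stay. My first move will be to add salt and hold off on extra antigen.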